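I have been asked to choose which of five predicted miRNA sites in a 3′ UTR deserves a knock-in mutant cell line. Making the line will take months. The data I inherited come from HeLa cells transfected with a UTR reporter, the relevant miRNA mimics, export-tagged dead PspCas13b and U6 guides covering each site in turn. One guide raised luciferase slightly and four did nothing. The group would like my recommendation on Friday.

I cannot discard four sites on these readings. U6 guides are mainly retained in the nucleus, so even exported Cas13b may never have covered those sites. Before ranking anything, I need capped guides that reach the cytoplasm. I will put each behind the human U1 promoter with adenosine at +1, dropping the entire snRNA body, Sm site and stem-loop 4 included, while keeping the native downstream region and 3′ box. After validating the spacers with active enzyme, I will repeat the shielding against a U1 non-targeting control and choose from those results.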